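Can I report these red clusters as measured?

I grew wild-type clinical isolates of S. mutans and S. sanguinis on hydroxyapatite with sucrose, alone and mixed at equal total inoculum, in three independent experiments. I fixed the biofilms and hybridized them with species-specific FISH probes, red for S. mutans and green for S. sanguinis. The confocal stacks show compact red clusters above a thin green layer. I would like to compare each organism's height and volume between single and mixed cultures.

Yes, go ahead. Color assignment becomes a concern when cells grow while carrying reporters. An mCherry construct can make one isolate aggregate and leave another unaffected, even when growth looks normal, which is why such isolates are built in both colors and imaged alone first. Your colors were added after fixation, so they could not have influenced how the biofilm developed.

Segment each channel, measure height and volume per area, and inspect the side views. Compare each species in the mixture with its identically processed monoculture, treating independent experiments as your replicates.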